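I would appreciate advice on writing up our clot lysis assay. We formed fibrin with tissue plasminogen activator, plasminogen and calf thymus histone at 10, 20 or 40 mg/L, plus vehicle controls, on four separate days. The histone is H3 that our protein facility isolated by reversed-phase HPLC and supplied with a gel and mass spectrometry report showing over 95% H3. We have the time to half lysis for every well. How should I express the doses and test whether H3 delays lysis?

You can give molar H3 doses and analyze this as an ordinary concentration series. Calf thymus material causes trouble when a bulk arginine-rich fraction, such as type VIII-S, is assumed to be H3. On the limited evidence available, H4 and H2 variants dominate that product, making both the dose and the attribution unreliable. Your facility isolated H3 individually and confirmed its identity and purity, so that concern does not apply.

Using 15.3 kDa, your three doses are about 0.65, 1.3 and 2.6 µM. State the source, purification and reported purity in your methods. No further composition work is needed.

Average the replicate wells for each dose within each day. Fit half-lysis time against concentration with day as a blocking factor, and inspect the residuals to see whether a straight line is adequate. Show all four days in the figure, and report the change from vehicle with a confidence interval. If the times lengthen convincingly with dose, you can conclude that H3 delays lysis under your conditions.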